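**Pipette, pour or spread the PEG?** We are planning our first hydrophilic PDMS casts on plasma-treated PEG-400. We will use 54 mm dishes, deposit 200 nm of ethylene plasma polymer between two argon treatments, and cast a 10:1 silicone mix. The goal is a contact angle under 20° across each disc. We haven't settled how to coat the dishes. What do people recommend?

**Best answer:** Your liquid has two jobs, supplying a film and lying under it during casting. Any continuous puddle might seem enough for the first. For the second, the distance to the bottom matters, probably because a rippled film needs to settle onto something firm before it can take weight.

These skins dip only some 20–50 μm into the PEG. Even a quarter of a millilitre in your dish stands about 110 μm deep, which gives an incomplete skin and angles around 115°. You could easily mistake that for a reactor fault.

You need 20–30 μm, and you get there by adding too much and letting it run off. Treat the empty dish with Ar/O2 plasma so that it wets, and record its weight. Cover the floor with about 2.3 g of PEG, then prop it facing downward at about 35° under vacuum for 60 minutes. Twenty minutes is marginal, and five is too short. The dish should end up about 50–78 mg heavier than when empty. After plasma treatment, look for an unbroken matte finish. If it is clear or just cloudy in places, drain the next dish longer.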